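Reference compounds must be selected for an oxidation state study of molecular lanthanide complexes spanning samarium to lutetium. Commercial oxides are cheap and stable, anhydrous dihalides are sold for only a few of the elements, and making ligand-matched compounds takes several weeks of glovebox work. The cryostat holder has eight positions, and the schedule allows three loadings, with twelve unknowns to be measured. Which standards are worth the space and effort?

Spend the effort on ligand-matched trivalent compounds, one for each element among your unknowns. Ligands alone can move an L3 edge by about as much as reduction into a 5d orbital does, so oxides cannot settle those assignments. Your synthetic precursors may already serve, saving most of the glovebox work.

Buy one or two diiodides, such as those of samarium and ytterbium, to show the 7 to 8 eV shift expected when the electron enters the 4f shell. Load them from fresh ampoules and check for a trivalent peak. Make a matched divalent standard only if a central claim needs quantitative valence fractions.

Of the twelve spare positions, I would give seven to trivalent partners, two to dihalides and three to one stable compound repeated in every loading to measure reproducibility. If you cover all ten elements, use ten partners and two dihalides, and run the repeat outside the cryostat. Keep each unknown in the same loading as its partner.

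If you have reduced tris-cyclopentadienyl complexes of Gd to Er or Lu, consider swapping one dihalide for a 1:1 mixture of one complex and its precursor. The precursor has a faint shoulder just below the white line, a minimum in the second derivative, that vanishes on reduction. The mixture tests whether you could spot partial oxidation that way.

Oxides can go on tape at room temperature, where they cost no positions. For calibration, put an iron, cobalt, nickel or copper foil downstream, choosing one with a nearby edge.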